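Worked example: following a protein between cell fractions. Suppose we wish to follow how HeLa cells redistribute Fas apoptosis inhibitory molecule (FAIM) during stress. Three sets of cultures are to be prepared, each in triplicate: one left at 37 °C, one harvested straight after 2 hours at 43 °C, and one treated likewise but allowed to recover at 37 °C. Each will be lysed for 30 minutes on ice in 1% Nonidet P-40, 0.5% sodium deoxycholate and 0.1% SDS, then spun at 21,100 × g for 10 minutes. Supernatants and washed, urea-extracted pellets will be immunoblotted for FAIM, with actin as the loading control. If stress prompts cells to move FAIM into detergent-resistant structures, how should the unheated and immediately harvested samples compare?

The obvious reading is that unheated cells should have most of their FAIM in the supernatant, while cells harvested straight after heating should have a weaker supernatant band and a stronger pellet band.

Could the loading control undo this comparison? Heat can change how much actin resists extraction, so pellet actin may rise too, and dividing by it could understate the FAIM shift. However, this would affect only the normalisation, since the FAIM bands themselves would still change in opposite directions. With equal cell equivalents loaded, we can express pellet FAIM as a fraction of supernatant plus pellet FAIM for each culture, which does not depend on actin staying put. All the cultures undergo the same lysis and spin, so any FAIM that is ordinarily insoluble simply sets the baseline.

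The prediction therefore holds: immediately after heating, a larger share of FAIM should be in the pellet, with the total roughly unchanged. The recovery cultures will then show whether that loss of solubility reverses at 37 °C.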